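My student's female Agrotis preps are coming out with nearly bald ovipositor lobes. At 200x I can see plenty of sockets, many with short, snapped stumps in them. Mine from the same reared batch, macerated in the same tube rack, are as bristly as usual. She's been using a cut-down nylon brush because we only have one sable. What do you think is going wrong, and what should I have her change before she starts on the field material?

She is almost certainly snapping the setae off with the brush. Cut-down nylon is stiff and blunt, and the stumps, together with your intact preps, point away from the KOH.

1. Lend her the sable until she has her own, or a soft, uncut 000 synthetic.
2. Have her leave the lobes unbrushed, flushing them with water or 20% ethanol from a fine pipette. Stubborn debris needs a few more minutes in KOH.
3. Have her hold the prep by segment 8, keep it submerged, and finish cleaning before strong ethanol makes the setae brittle.

To confirm, have her clean two reared females with each brush, checking the lobes before and after. If the sable ones also go bald, watch for her gripping or scraping the tip with forceps. Start the field material after three intact preps running.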